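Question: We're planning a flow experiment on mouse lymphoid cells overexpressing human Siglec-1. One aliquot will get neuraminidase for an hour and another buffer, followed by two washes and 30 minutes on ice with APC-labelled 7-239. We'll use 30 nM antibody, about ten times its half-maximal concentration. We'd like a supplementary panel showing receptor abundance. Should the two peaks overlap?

Best answer: Notice that your samples will differ in the partners available to the protein you're counting. A probe sees only unobstructed copies, so removing a partner can raise the signal at constant abundance. Structural biologists meet something comparable with the HIV envelope protein. Certain antibody fragments bind its isolated subunits or open assemblies but miss closed ones, probably because adjoining subunits conceal the site.

For Siglec-1, the close neighbours are sialic acids on the same membrane. Each binds weakly, but their dense tethering plausibly lets them compete with an antibody or block its approach. Expect your neuraminidase peak to be brighter, so that the panel falsely suggests extra receptor.

Even a nanomolar antibody can be masked, and 7-239 is. Whether a higher dose or longer incubation closes the gap is unknown. Use 7D2 for the abundance panel, since it changes only slightly. You couldn't guess this from their descriptions, as both recognise the terminal domain and block ligand binding.

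Titrate each on both aliquots, keeping the clones in separate tubes. After subtracting background, divide each treated median by its buffer median. A reproducibly larger ratio for 7-239, with 7D2 close to one, means that you have exposed receptor that was already there.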